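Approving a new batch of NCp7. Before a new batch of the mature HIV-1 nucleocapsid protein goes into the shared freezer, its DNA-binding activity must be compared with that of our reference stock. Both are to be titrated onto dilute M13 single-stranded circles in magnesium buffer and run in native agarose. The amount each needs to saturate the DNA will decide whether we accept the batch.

A gel shift is usually scored as the signal behind free DNA, but here that could fail a good batch. NCp7 compacts these circles and speeds them up. Material that trails comes from a separate, slower aggregation step.

1. Titrate each batch from 0 to 450 nM on 1 ng/µL DNA. This spans saturation, near one protein per 8–10 nucleotides, or 300–375 nM.
2. Incubate for 30 minutes at 37 °C in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. Cold delays compaction, and too little salt or magnesium encourages aggregation.
3. Run in 1% agarose beside identically incubated protein-free DNA, so that forward movement is visible.
4. Count the fast band as the shift and find where its mobility levels off, because this marks saturation.
5. Log smears and well signal separately. If they obscure the band, dilute protein and DNA together at one per 10 nucleotides, which reduces aggregation.

Accept the batch if its fast band reaches the reference plateau at a comparable protein concentration.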